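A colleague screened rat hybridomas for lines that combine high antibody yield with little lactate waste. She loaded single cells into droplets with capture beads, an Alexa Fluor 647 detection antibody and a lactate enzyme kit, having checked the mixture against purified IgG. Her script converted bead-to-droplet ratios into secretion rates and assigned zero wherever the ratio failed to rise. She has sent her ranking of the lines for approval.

I would hold the ranking until those zeros have been checked. Live cells combined with lactate reagents can extinguish this dye across a whole droplet, which her purified standard could not reveal and her ratios may mask. The evidence comes from mouse B cells and one kit, so her hybridomas may be unaffected.

To find out, she should encapsulate each line with and without the kit and image every ten minutes throughout the assay. Using whole-droplet intensity I, she should compute loss (%) = 100 × (first I − lowest subsequent I) / first I. Her cutoff is the median loss plus three standard deviations in occupied droplets lacking kit. Nearby empty droplets will show ordinary photobleaching, and traces over the cutoff need inspection for tracking or stitching faults.

Real faders must be relabeled as unmeasurable for IgG, with their share listed for each line. Deleting them could make a line look like a low lactate producer, the very trait she is selecting. If they are numerous, antibody yield should be ranked from the runs without kit.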